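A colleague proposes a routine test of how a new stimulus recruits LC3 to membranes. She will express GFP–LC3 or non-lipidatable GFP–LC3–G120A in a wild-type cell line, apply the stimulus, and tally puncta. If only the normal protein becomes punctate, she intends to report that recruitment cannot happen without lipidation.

That claim needs ATG5 knockouts. Her reasoning gives the wrong answer for poliovirus, dengue and Zika in HeLa cells, where G120A puncta are scarce in the wild type but appear in knockouts.

As her stimulus is untested, she should first blot saponin-extracted cells, stimulated and unstimulated, for endogenous LC3 and a membrane loading control. Greater LC3-I retention would make a diffuse mutant suspect, whereas extra LC3-II alone would merely fit her hypothesis.

She should then compare both reporters, separately and equally expressed, in parental cells and a knockout lacking LC3-II even after 50 μM chloroquine. Every combination needs mock, stimulated and two-hour starved samples, with its own mock count subtracted. Starvation should induce puncta only from the normal reporter in parental cells. Staining for p62 and the target membrane will distinguish aggregates from recruitment.

If knockouts still form the target membranes and only normal GFP–LC3 in parental cells responds, she can argue for a requirement. If both reporters reach those membranes in knockouts, she should report lipidation as dispensable there.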